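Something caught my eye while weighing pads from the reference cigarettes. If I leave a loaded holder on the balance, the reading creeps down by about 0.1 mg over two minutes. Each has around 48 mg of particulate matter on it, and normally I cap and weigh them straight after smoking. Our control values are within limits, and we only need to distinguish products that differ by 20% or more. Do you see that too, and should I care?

That small downward creep is normal, and it doesn't matter for your comparison. A loss of 0.1 mg from 48 mg is about 0.2%, a hundred times smaller than the difference you need to detect, and your controls are within limits.

The likeliest explanation is a little water and other volatile material evaporating from the fresh particulate matter. A holder settling to room temperature or losing static charge can also shift the reading by that much. Since you normally cap and weigh straight away, your routine error is probably smaller still.

Carry on as you are, keeping these habits consistent:

- Cap the holder promptly and use the same caps for both weighings, so their mass cancels.
- Take the first stable reading at about the same interval after smoking, because waiting for the creep to stop only allows more evaporation.
- Handle holders briefly and with gloves to limit warmth and fingerprints.

I'd only look again if the drift grew to around 0.5 mg over the same period or your control values began trending. In that case, leave an unsmoked, capped holder on the balance for two minutes. If it drifts too, check for static, draughts or a temperature difference. If it holds steady, check the loaded holder's caps and seals.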